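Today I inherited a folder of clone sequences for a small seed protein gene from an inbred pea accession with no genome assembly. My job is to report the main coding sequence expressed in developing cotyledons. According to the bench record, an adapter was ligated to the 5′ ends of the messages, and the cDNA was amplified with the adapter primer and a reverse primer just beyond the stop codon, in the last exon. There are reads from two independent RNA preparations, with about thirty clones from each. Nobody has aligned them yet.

Most people would align the clones and take the commonest coding sequence, and I think that is right here. First I should consider whether the amplification could have chosen the winner.

That happens when duplicated first exons feed into shared downstream exons and the forward primer sits in a 5′ UTR that differs between them. One transcript can then swamp the other, even in an inbred plant. With clones made that way, I would want a second, non-overlapping forward primer, followed by genomic sequencing if the two disagreed.

But these clones were made with an adapter primer and a primer in the last exon. That is 5′ RACE. Whichever first exon a message begins with, it receives the same forward priming site, so there is no gene-specific forward primer to favor it. This is already the measurement I would use to settle which form predominates, and I do not need new primers.

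I will work through the folder as usual.

1. I will inspect the traces, remove poor reads, and trim away vector and adapter.
2. I will check that each insert belongs to this gene and set aside those that stop short of the start codon, since reverse transcription and RNA quality are never perfect.
3. I will align the complete inserts and group them, without treating small differences in the transcript start as different proteins.
4. I will count the two preparations separately. Scattered changes confined to single clones are probably copying errors, while anything that recurs in both preparations belongs in the report.
5. I will take the consensus of the largest group and translate it to check the reading frame.
6. I will report it as the main coding sequence in developing cotyledons, with the clone counts and any recurring minor forms.

The proportions will be approximate at this depth and will apply only to this tissue. A clear majority in both preparations will answer the question.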